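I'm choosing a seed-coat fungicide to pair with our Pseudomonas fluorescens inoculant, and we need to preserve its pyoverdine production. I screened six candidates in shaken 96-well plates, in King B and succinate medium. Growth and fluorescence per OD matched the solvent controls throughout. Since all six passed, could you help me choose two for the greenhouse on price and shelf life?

Retest all six in flasks before choosing. Wells can run short of oxygen even when shaken, which may hold down pyoverdine in your controls and conceal inhibition. Both media shared that vessel. A candidate that passes in plates could cut production by a quarter, or even by most of it, in flasks.

1. Grow 5 mL succinate cultures in 50 mL Erlenmeyers at about 180 rpm, using each fungicide's highest screened dose that leaves growth normal.
2. Run matched plates alongside, giving each format solvent controls and at least three biological replicates.
3. At comparable growth phases, measure supernatant fluorescence, subtract compound-only blanks, and divide by culture density.
4. Within each format, calculate R = treated/control with a confidence interval.

Rank by price and shelf life those candidates whose intervals exclude a meaningful loss in both formats. Where the formats disagree, report both and run a dose response in the responsive one. Evidence for this masking comes from one strain of another species, so your flasks will show whether it applies here.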